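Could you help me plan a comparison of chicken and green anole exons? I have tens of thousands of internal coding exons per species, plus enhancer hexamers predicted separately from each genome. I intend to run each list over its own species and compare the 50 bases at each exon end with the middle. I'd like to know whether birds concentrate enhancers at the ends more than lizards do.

First find out whether each list agrees with its own exons. Predicted lists can favour amino acids that are avoided near boundaries, so your planned contrast might be a contrast between lists.

Tabulate A and C in the shared, chicken-only and anole-only hexamers to expose any odd subset. Next, trim exons to whole codons and halve them. Using 23 amino acid groups, with leucine, arginine and serine each split by codon block, take Spearman's correlation of proportional usage against distance for codons 2 to 34 at either end. Give each group a list score by counting its codons in every frame, subtracting the mean for random sets drawn at genomic codon frequencies, and dividing by their standard deviation.

Now rank-correlate scores with trends, which is informative only if trends exist. Keep a list that comes out clearly negative. If either is near zero or positive, add a scan of both species with one common set, starting with the human hexamers. Express flank and core densities as matches per hexamer window. Present both scans, and leave the bird–lizard difference unresolved if it depends on the list.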